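Where does the error go when a model isn't allowed to question an assumption?

Some methods estimate dengue prevalence at a new clinic by assuming that blood measurements in cases and non-cases look just as they did elsewhere. Their estimates can run high, probably because unrelated differences between clinics can only be expressed as prevalence.

Sewage surveillance often gives each viral lineage a single mutation signature. When circulating genomes depart from those signatures, the software misallocates abundance among close relatives. In each case, the quantity free to move appears to inherit the error.

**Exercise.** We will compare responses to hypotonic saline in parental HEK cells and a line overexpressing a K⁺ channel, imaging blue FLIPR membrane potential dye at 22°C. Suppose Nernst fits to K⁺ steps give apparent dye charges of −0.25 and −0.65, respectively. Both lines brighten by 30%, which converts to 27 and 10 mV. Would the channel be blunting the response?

**Solution.** The entire difference comes from calibrations that impose one rule on two populations. Nernst behaviour stands where the unchanging blood measurements and signatures stood, and apparent charge moves as prevalence and abundance do. If K⁺ depolarises the parental cells less than predicted, their fitted charge shrinks and their calculated response swells. The channel could be credited with an effect it doesn't have.

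Nernst fits using steps above 10 mM can approach voltage clamp to about 10%, but being HEK cells doesn't ensure the necessary K⁺ dominance. Judge each charge against the empirical value of −0.7. A magnitude of 1 or more suggests underestimated changes, and 0.65 is as expected. At 0.25, well below 0.6, changes may be overestimated twofold or more. Calibrate the parental line by perforated-patch clamp with simultaneous imaging before comparing the two.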